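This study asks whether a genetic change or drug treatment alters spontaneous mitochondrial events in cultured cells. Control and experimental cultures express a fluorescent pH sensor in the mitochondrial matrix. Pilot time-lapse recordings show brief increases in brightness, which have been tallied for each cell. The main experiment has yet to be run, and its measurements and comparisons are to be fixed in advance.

Two outcomes will be compared separately: depolarizations per cell per minute, and coupling, the share of depolarizations accompanied by a pH flash. Flash frequency is their product, so a tally alone could mistake a failed pH response for electrical silence, or conceal opposing changes.

Every cell will be imaged for TMRM and matrix pH simultaneously, at 1 Hz or faster and 37°C. Scorers will first see only TMRM and mark rapid, reversible decreases beyond baseline noise, once per synchronous region. They will then open the pH channel, exclude focus shifts, and record whether a rise above noise begins within about one frame. Matching recovery is not required.

Sampling will cover at least three experiments and roughly 60–200 depolarizations per condition. Cells without events will contribute zero to frequency and be omitted from coupling.

A frequency difference will point to initiation and a coupling difference to the pH response, without establishing a mechanism. This relationship has not held uniformly across laboratories, so interpretation requires untreated control coupling near 90% or above, plus checks of cell health and both probes' signals.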